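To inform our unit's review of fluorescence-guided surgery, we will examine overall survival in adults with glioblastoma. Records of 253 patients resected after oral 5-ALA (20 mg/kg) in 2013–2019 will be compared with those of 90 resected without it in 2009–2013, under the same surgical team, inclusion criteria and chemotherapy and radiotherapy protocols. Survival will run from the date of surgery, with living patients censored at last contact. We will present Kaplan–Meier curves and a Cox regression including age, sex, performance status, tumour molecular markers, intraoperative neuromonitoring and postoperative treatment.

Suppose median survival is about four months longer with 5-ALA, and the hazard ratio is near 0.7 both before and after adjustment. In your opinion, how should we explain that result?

Cox regression suits groups treated side by side, with comparable patients and censoring unrelated to prognosis. Your cohorts are consecutive, so the first question is whether the later patients were simply fitter, had more favourable tumours or received more monitoring and treatment. Such imbalances could produce four months, but adjustment should then pull the hazard ratio towards 1. It stays near 0.7, so these factors are an unlikely explanation, provided markers were recorded adequately in both periods.

The model cannot separate 5-ALA from calendar time, and growing surgical experience or better salvage care could contribute. However, they would need to cut the death rate by about 30% to explain everything, which is a lot with the same team, criteria and protocols. Unequal follow-up matters less, since most glioblastoma deaths occur within two to three years.

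I would explain the result as a probable benefit of 5-ALA, most plausibly because fluorescence allows more complete removal of enhancing tumour. Report it as an association from a historical comparison, whose size may be somewhat inflated by era. Less residual tumour on postoperative MRI, and a survival step around 2013 instead of a steady drift, would strengthen that reading. Keep extent of resection out of the main model, because it is the proposed mechanism.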